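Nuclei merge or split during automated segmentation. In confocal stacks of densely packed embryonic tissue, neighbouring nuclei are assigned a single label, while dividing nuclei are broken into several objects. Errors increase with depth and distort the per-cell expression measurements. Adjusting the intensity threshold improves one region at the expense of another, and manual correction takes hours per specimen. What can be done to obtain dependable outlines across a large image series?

Replace thresholding with a learned 3D segmentation model, trained on your own images. No single threshold can separate touching nuclei while keeping condensed chromosomes together. I would start with StarDist 3D, which suits crowded, roughly convex nuclei. Cellpose is the better choice for irregular shapes, or if you can only annotate 2D slices.

1. Inspect the deepest slices in side view. If you cannot separate nuclei by eye, improve acquisition first. Match the immersion and mounting refractive indices, clear fixed tissue, increase laser power with depth, and use z steps of about 0.5 to 1 µm.
2. Normalize the nuclear channel for depth and supply the correct voxel dimensions. Use this adjusted copy only for segmentation.
3. Fully annotate 10 to 20 small crops totalling several hundred nuclei, across depths and specimens, with extra mitotic figures. Correcting preliminary labels in napari is quicker than drawing them. Keep one rule for division, such as one object through metaphase and two from anaphase.
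4. Train with added blur, noise and intensity variation to mimic deep tissue. Tune the detection and overlap thresholds on validation crops.
5. Test on specimens excluded from training, counting merges, splits and misses by depth. Add examples of the failures and retrain, usually for two or three rounds, then freeze the settings for the series.
6. Flag objects below about half or above 1.7 times the local median volume, and review those plus a small random sample.

Measure expression on the original intensities, using slightly eroded masks to limit spillover from neighbours. Subtract background and correct attenuation against a uniformly expressed reference. Analyse mitotic cells separately, because many nuclear proteins disperse when the envelope breaks down.

If merges persist, add a membrane or nuclear envelope marker to future specimens. For existing stacks, restrict the analysis to the validated depth, or measure small spheres around nuclear centres, which often gives dependable mean intensities without full outlines.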